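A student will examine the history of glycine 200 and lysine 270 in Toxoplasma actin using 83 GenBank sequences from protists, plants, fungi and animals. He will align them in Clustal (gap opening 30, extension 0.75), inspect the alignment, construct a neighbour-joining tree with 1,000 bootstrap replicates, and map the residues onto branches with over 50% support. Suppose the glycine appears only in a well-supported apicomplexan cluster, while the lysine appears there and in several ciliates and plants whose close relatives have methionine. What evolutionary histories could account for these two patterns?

The two patterns depend on different features of the tree, so it helps to ask how much error each could tolerate. Neighbour joining can misplace rapidly evolving sequences, and ciliate actins are often very divergent. For that to create the lysine pattern, though, the lysine-bearing plants, ciliates and apicomplexans would have to form one true group that the method had broken apart. That is implausible, since these organisms' broad relationships are known independently and the plants and ciliates have close relatives with methionine. The glycine cluster is well supported and matches an established group. Another method might rearrange deep branches, but it is unlikely to change either pattern.

Paralogy deserves a little more attention, because plants and ciliates often have several actin genes. A species scored as having methionine might also carry an unsampled lysine copy, which would move a change from a species branch to a gene duplication. Explaining the whole pattern this way would require an ancient duplication followed by many losses or omissions, and the lysine copies should then cluster together. If they instead sit beside their methionine-bearing relatives, separate substitutions are much simpler.

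The likeliest history for glycine 200 is a single substitution in the ancestor of the sampled apicomplexans, followed by retention. It could be somewhat older if close relatives such as chromerids and dinoflagellates are poorly sampled. Lysine 270 most likely arose repeatedly from methionine, in apicomplexans and separately in some ciliates and plants, which requires only one base change, ATG to AAG. Because ciliates and apicomplexans are both alveolates, one origin in their common ancestor followed by reversions in some ciliates is also possible, with the plant cases still independent. An ancestral eukaryotic lysine would require many more changes. The student can reasonably report a lineage-specific glycine and a recurrent lysine, while leaving the exact number of origins, and any adaptive role, open.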